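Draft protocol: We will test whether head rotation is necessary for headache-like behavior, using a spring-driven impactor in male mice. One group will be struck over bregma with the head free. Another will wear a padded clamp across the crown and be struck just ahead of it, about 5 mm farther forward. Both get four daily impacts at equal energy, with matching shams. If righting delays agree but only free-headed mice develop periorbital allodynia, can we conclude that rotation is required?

Comments: The intended manipulation also moves the point of delivery. Wherever that happens, a selective response may vanish because of the new location, while a general measure of severity stays level and makes the groups seem comparable. Here the clamp displaces the strike forward, and equal righting would hide the consequence. You could overstate the role of rotation by assigning it an effect of placement.

In mice on the CHIMERA device, with no such clamp, repeated bregma impacts cause periorbital allodynia, yet identical impacts about 5 mm anterior leave thresholds near sham. Both delay righting similarly. Altered head motion might contribute, but so might distance from innervated sutures and vessels, and neither has been tested. The evidence is modest and may not transfer to your impactor, but it prevents the proposed conclusion. Revise as follows:

1. Redesign the clamp so that both groups can be struck over bregma.
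2. Position heads by external landmarks, and ink the tip to verify contact.
3. Pilot sham, bregma and anterior groups with heads free and impact energy equal, estimating the site difference with a confidence interval.
4. Judge the role of rotation only between groups hit at the same verified site, however closely their righting times agree.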